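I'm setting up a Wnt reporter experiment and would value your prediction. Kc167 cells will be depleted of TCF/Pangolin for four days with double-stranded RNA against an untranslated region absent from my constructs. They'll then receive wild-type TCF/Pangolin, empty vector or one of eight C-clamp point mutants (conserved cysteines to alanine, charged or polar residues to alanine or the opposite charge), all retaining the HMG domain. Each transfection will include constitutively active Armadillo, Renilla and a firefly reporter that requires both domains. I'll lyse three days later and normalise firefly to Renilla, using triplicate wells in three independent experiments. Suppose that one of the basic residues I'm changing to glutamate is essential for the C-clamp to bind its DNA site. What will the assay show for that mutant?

The prediction follows from what the reporter needs. RNA interference removes most endogenous TCF/Pangolin while sparing the constructs, so active Armadillo must reach the reporter mainly through the transfected protein. Replacing an essential basic residue with glutamate removes a DNA contact and places a negative charge near the phosphate backbone. The HMG domain remains, but it cannot by itself support a reporter that requires both domains.

The substitution could also destabilise the protein, producing inactivity for a different reason. That would require loss of most of the functional protein, which is unlikely for one probably exposed residue in a small module that folds separately from the HMG and Armadillo-binding regions. It would also give the same low reading, so it does not alter the prediction. An expression blot would help when attributing the defect specifically to DNA binding.

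Endogenous TCF/Pangolin might partly recover by day seven. It would have to recover substantially to hide the defect, whereas knockdown in Kc cells generally persists for days, and the empty-vector wells reveal any residual activity directly.

The mutant should therefore fail to rescue. Its firefly-to-Renilla ratio should be at or near the empty-vector level and far below the strong activation restored by wild-type TCF/Pangolin.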